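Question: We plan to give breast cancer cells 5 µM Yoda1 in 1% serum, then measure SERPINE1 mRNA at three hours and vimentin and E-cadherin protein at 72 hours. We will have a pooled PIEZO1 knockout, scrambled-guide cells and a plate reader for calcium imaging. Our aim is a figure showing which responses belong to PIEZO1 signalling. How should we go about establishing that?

Best answer: Your readouts span very different lengths of exposure, and you want to assign one cause to them all. Removing a drug's target can silence its immediate action while leaving other routes open over the following days. If you let a flat calcium trace or a weakened SERPINE1 response vouch for the blots, you could give PIEZO1 more credit than it has earned.

Yoda1's slow effects often do disappear with PIEZO1. However, in a breast cancer knockout pool, early transcript responses can fall clearly while later protein changes are only partly reversed. That evidence is narrow and labs disagree, so test each endpoint in your own line.

Run knockout and scrambled cells together across several doses, with vehicle for each harvest, in at least three independent experiments. Verify calcium loss at every passage, up to your highest dose, and check that ATP still raises calcium and EGF still induces the markers.

For each endpoint, calculate R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with its uncertainty, and test the genotype-by-treatment interaction. Build the figure on strong control responses with R near zero, confirmed by siRNA. If a protein change persists, functional cells in the pool could be responsible, so repeat it in validated null clones before labelling it off-target.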